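A hasty reader takes a blank well in a sugar-binding assay to mean that the protein ignores that sugar. Yet a sugar that fails on one carrier molecule can bind on another, possibly because it is more accessible there.

Similarly, the protein Bcl-xL can stop inhibiting a calcium channel when its membrane anchor is removed, although it stays folded. The anchor may position it. Both negatives depend on what accompanies the tested part.

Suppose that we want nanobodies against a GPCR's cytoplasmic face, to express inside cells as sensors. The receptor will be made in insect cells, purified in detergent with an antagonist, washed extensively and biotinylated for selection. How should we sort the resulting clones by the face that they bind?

Sorting by elimination trusts a negative, and a real interaction can vanish when a supporting component is absent.

| Tested part | Possible support |
|---|---|
| Sugar | Suitable carrier |
| Bcl-xL | Anchor |
| Receptor | Drug in its pocket |

A plain stain of intact cells could therefore send extracellular binders into the sensor collection. Such clones may bind cells only with a particular ligand present, often the one used in purification, possibly because they touch both drug and receptor.

Stain every clone at 250 nM with vehicle, the exact purification antagonist, an agonist and two dissimilar antagonists. Preincubate cells with 10 µM ligand for 30 minutes at 4°C. Unlike an anchor, a drug washes away, so keep it saturating, typically at 5 µM, through acquisition. Leave clones that fail everywhere unassigned until you have tested them on permeabilized cells.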